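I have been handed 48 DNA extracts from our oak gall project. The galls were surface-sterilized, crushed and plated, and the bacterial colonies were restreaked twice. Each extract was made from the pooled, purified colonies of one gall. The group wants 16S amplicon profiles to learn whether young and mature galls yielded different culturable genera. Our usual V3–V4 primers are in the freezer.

The word "gall" makes me think about host DNA. An extract of ground gall is overwhelmingly plant, and general 16S primers copy its chloroplast and mitochondrial rRNA genes too. For that material I would sequence a pilot with 799F/1193R and size selection. If host reads stayed high, I would add oak-matched blocking oligos with 3′ C3 spacers against the organelles responsible. Labs get mixed results, so I would have to check that on oak.

But what actually went into these tubes? They were made from colonies restreaked twice. The plant material stayed behind on the first plate, and organelles do not multiply on agar. A blocker would have no intended target, and I have no reason to switch regions to avoid chloroplasts.

I will use the usual V3–V4 protocol for all 48, include a blank, classify the reads and confirm that the rarefaction curves flatten. Then I will compare which genera are present in the two age groups, stating that the answer covers only bacteria that grew on our medium.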